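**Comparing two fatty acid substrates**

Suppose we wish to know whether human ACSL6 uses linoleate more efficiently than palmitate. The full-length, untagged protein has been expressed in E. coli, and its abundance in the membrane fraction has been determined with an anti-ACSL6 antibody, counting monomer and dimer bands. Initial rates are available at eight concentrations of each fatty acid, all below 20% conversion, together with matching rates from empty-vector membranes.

Before interpreting recombinant acyl-CoA synthetase kinetics, consider where the protein ends. A short C-terminal tag can reduce ACSL6 activity per enzyme to roughly a tenth of that with an N-terminal tag, while leaving the curves looking normal. The added residues probably obstruct closure of the catalytic site. Findings vary among laboratories, so readers using such a fusion should test it against untagged enzyme.

The protein in this example is already untagged. Its C-terminus is native, and the ordinary analysis applies without further cloning.

At each substrate concentration, calculate:

v = (sample rate − empty-vector rate) / ACSL6 amount

Fit v = Vmax[S] / (Km + [S]) separately for each fatty acid by nonlinear regression, and inspect the residuals for systematic departures. Then divide Vmax/Km for linoleate by Vmax/Km for palmitate. A ratio whose confidence interval lies above one indicates that linoleate is used more efficiently. Because fatty acids partition into membranes and detergent, report the constants as apparent values under the stated assay conditions.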